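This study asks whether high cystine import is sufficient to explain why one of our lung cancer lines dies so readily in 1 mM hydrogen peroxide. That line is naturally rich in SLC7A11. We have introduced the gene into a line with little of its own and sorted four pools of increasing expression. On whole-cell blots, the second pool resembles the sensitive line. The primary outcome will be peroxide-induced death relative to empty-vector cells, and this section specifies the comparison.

Blot signal arises from every SLC7A11 molecule extracted, whereas import arises only from those escorted to the surface by SLC3A2. Introduced protein probably competes for this shared escort, so the second pool may import considerably less than the sensitive line. That could reverse our conclusion, because roughly fivefold uptake can protect against peroxide while uptake approaching tenfold can increase death.

Before any peroxide exposure, which itself raises transport, we will measure linear-phase [14C]cystine uptake in all pools, the parent, the vector control and the sensitive line. Erastin will establish specificity. Fold uptake will be net counts per cell divided by parental net counts per cell.

The primary comparison will use the pool that matches the sensitive line's fold uptake. An excessive band will not be grounds for exclusion. If no pool reaches the target, we will sort for higher expression before judging sufficiency. Death will also be plotted against uptake across all pools.

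The expected deficit rests on few tagged lines, so we will estimate ours directly from uptake per unit protein relative to band intensity.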